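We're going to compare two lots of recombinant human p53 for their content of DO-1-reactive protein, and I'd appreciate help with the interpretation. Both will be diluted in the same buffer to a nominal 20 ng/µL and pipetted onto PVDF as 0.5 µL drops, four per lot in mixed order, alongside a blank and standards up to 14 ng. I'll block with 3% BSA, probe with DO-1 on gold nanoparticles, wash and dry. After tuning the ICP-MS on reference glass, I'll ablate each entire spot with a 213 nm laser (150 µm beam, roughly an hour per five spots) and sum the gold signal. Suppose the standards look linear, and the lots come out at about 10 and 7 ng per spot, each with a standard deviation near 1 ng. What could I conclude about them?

I'll begin with the expected load: 0.5 µL at 20 ng/µL is 10 ng, so one lot reads at its nominal value and the other about 30% lower, both within the standards. With four spots each and a standard deviation of 1 ng, the 3 ng difference has a standard error near 0.7 ng and a rough 95% interval of 1.3 to 4.7 ng.

Could pipetting produce that? Half-microlitre drops might vary by roughly 5–10%, but that scatter is already included in the standard deviations. To explain the gap, one lot's drops would have to average 0.35 µL against 0.5 µL for the other. With the same buffer and mixed spotting order, I see no reason for such a bias. Uneven spreading matters little too, because each whole spot is ablated and summed.

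Then I wonder about drift, since eight samples plus standards and a blank will take around three hours, and tuning on glass only sets the starting performance. Sensitivity might move by roughly 5–10% over that time. It would need to differ by 30% between the lots, however, and their spots are intermixed, so drift should affect both similarly and mostly add scatter. The tight replicates and linear standards also argue against a large change.

I would conclude that the second lot contains about 70% as much DO-1-reactive p53 as the first at the same nominal concentration, or about 14 versus 20 ng/µL in the diluted samples, relative to your standard. The difference is convincing, although its exact size is less certain. The assay doesn't say whether the cause is an overstated stock concentration, lower purity, or loss or masking of DO-1's N-terminal epitope, and it doesn't measure folding or DNA-binding activity.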